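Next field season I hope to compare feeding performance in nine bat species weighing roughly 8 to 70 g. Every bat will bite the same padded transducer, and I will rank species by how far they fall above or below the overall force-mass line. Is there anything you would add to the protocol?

Record gape and vary the plate spacing. Force depends on jaw angle, and one spacing may open small bats wider. That pattern affects the scaling exponent in a leaf-cutter ant, so look for it here.

Using bat muscle parameters, divide each bite by its predicted proportion of peak force. Compare a common optimum angle, with and without size-dependent stress or curve shape, against size-specific optima, and test them on reserved bites. If the slopes differ and the bites favour no model, give the span of slopes and claim only those rankings that hold throughout it.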